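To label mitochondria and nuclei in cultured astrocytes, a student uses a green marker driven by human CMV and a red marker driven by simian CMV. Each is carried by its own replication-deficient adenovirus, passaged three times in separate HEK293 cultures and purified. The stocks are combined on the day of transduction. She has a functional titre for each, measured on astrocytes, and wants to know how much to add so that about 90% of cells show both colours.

Two-colour cells arise when particles from each stock happen to transduce the same cell. If these events are random and independent, with a mean of m per cell for each vector, the chance of missing one colour is exp(−m). The chance of showing both is therefore P = [1 − exp(−m)]².

Titre can misrepresent gene delivery when human and simian CMV sit in tandem on one adenoviral genome. Their modest similarity permits recombination during passage, which removes the intervening gene while leaving a virus that still grows. That design needs an unrelated promoter such as EF1α. Here each genome has just one cassette, the stocks were amplified apart, and no gene lies between related promoters. The titres can be used as they stand.

Rearranging gives m = −ln(1 − √P), which is about 3 for P = 0.9. For each stock, she should add a volume equal to three times the cell number divided by its functional titre. Since cells vary in susceptibility, she can count doubly labelled cells in a pilot well and adjust.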